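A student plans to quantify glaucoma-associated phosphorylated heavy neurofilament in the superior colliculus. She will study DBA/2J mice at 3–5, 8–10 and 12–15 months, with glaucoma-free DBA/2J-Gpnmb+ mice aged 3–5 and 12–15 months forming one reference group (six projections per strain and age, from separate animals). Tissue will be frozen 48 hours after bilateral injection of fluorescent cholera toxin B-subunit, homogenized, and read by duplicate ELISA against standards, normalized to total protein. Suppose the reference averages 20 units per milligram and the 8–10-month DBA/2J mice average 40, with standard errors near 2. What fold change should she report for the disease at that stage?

The reference pools young and old mice, with none aged 8–10 months, so normal ageing could shift the baseline. However, the equally sized control groups sit at about 4 and 13.5 months, averaging almost 9, so a steady age trend would largely cancel. Their spread also limits any ageing effect. A standard error of 2 across twelve animals implies a standard deviation near 7, so even if age explained all the variation, the two control means would be roughly 13 and 27, both well below 40. Pooling is reasonable for this comparison. She should report a **twofold increase** (40/20), with a standard error of roughly 0.2 on the ratio.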